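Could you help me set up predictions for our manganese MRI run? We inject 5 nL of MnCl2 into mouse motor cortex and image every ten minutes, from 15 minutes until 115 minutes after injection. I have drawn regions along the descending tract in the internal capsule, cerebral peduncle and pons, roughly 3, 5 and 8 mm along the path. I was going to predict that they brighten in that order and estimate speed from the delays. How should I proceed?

Go ahead with your ordering. Distance becomes misleading when scans come long after arrival, as in a 6 h versus 24 h comparison, where an emptying source lets even remote targets fade. Your series ends before two hours, so you are watching the journey itself.

At about 5 mm/h, expect arrivals near 35, 60 and 95 minutes, allowing extra time for uptake. Apply one onset threshold above baseline noise to all three regions, regress onset time on path length for each mouse, and take the reciprocal of the slope as the apparent speed.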